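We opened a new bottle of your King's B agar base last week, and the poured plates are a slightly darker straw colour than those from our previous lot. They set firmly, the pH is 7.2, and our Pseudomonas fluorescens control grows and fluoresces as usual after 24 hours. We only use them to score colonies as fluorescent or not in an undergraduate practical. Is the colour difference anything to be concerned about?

No, the plates are fine to use. Slight colour differences between lots are normal, usually because the peptone varies in shade, and a little extra heating can also darken the medium. Your pH is right, the agar sets and the control fluoresces as usual, which covers everything you need for scoring colonies in the practical.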